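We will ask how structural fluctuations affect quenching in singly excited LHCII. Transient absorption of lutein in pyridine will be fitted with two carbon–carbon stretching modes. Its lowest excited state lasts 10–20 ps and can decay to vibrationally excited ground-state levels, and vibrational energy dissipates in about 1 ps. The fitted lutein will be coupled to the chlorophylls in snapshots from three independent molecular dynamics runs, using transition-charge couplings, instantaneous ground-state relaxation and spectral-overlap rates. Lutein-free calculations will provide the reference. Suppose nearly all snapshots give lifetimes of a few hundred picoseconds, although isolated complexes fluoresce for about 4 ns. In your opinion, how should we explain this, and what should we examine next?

The obvious reading is that the calculation makes lutein too effective a quencher for a light-harvesting complex. A lifetime of, say, 300 ps against 4 ns requires an extra decay rate of about 3 per nanosecond, more than ten times the intrinsic rate. Since nearly all snapshots from three runs show it, rare quenching conformations cannot be responsible. Provided the lutein-free reference returns about 4 ns, the excess lies in the chlorophyll-to-lutein pathway.

Could instantaneous ground-state relaxation be creating it? Lutein does decay into vibrationally hot levels, and if these accumulated they could alter its absorption or return energy to chlorophyll. However, they empty in about 1 ps and are fed over 10–20 ps, so their population is only roughly 5–10% of the already small excited-lutein population. More decisively, the complex holds a single excitation. Once lutein has decayed, no second excitation is waiting to encounter the hot molecule, and its vibrational energy disperses much too quickly for appreciable return transfer. Explicit cooling helps in fitting the transient spectra, but it cannot close a tenfold lifetime gap.

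The couplings have much more leverage. Rates scale with their square, so a three- to fourfold overestimate would account for most of the discrepancy, and transition charges for lutein's nearly forbidden lowest state are hard to calculate. Examine their scaling, dielectric screening and sensitivity to lutein distortion first. Next, vary the lutein energy and linewidth to test whether overlaps derived in pyridine suit the protein. Then check whether the trajectories ever leave their starting conformation, particularly if it came from a crystal, where LHCII is itself quenched.

The original reading holds. The model is over-quenched relative to isolated LHCII, through overestimated transfer or sampling of a quenched structure, and the cooling approximation can stay.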